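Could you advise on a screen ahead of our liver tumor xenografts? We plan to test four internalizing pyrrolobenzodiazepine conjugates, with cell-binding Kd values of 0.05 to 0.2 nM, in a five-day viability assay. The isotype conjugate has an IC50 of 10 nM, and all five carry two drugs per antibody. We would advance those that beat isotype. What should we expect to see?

Unequal drug loading is the usual worry, but yours is matched.

Your control does kill on its own, and an active comparator can swallow a real effect. With conjugates, that probably happens when nonspecific killing begins before a candidate has bound much target. A binder near 50 nM can then resemble isotype despite being best in animals, and has to be advanced on binding and internalization and judged in extended, low-dose xenografts.

That requires low occupancy, which your panel doesn't have. At the isotype's IC50, even your weakest binder occupies 10/(10 + 0.2), or 98%, of its target. At a tenth of that concentration it still occupies 83%.

Expect any conjugate that delivers its payload effectively to kill well below 10 nM. One that merely matches isotype has failed with its target nearly saturated, which is a meaningful negative. Run the screen as planned and advance those that separate.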